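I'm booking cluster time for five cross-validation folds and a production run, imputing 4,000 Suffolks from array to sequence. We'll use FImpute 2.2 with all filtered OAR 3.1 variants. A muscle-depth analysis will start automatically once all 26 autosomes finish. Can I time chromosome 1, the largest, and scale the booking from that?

Scaling assumes that size is what makes a job difficult. But inference can founder on one small patch with many unknowns and little information, and a pilot elsewhere never meets it.

Your patches are regions of dense sequence variants and sparse array markers, probably duplicated, misassembled or very polymorphic. One can make FImpute abort a chromosome. Chromosome 1 could therefore pass while chromosome 10 fails in all six runs, and your analysis never starts.

Before booking, screen both densities per megabase against chromosome medians. Drop 70–74 Mb of chromosome 10 from the map and both genotype sets, renumber, and record it as untested. Then run one fold across every autosome, allowing time to remove the most extreme block from any that aborts. Use that final variant list throughout. Keep other suspect windows flagged, since finishing doesn't make them accurate, and distrust those with correlations below about 0.7.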